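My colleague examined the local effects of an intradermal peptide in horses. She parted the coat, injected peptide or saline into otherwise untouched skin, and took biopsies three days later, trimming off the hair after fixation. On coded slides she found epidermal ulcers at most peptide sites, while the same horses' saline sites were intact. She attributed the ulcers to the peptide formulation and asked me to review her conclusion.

Her reading is sound. Background ulceration is a concern when horse skin has been shaved and scrubbed in the days before biopsy, because microscopic injury can outlast any visible change and affect controls too. Here the living skin had no such preparation, and trimming fixed tissue cannot provoke inflammation. The intact saline sites also argue against injection alone as the cause. She should go ahead with the ordinary comparison within each horse and report the ulcers as a local effect of the formulation.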